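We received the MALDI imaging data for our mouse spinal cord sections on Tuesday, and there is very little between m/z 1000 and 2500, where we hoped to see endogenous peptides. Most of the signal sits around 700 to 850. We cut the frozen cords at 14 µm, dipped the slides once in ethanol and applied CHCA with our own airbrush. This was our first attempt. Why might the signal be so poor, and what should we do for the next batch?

Most likely, lipids are suppressing your peptides. The signal at m/z 700 to 850 is typical of phospholipids and myelin lipids, and one ethanol dip won't clear them from spinal cord. The next suspect is a spray too dry to extract peptides, followed by post-mortem degradation.

For the next batch, I'd do the following:

- Remove and freeze the cord as fast as you can, cut at 10 to 12 µm onto ITO slides if your instrument needs them, and dry under vacuum for 20 minutes.
- Wash in 70% and then 95% ethanol for 15 to 30 seconds each, followed by about 30 seconds in chloroform in a fume hood. Compare chloroform alone on a neighbouring section, since aqueous washes can remove small peptides.
- Spray CHCA at 5 to 7 mg/mL in 50% acetonitrile with 0.1 to 0.2% TFA. Each pass should barely dampen the tissue and dry before the next. DHB at about 30 mg/mL is a good alternative if CHCA clusters are troublesome, though its crystals are coarser.
- Acquire in positive mode over roughly m/z 900 to 3000, suppressing lower masses if possible. Start with 100 µm pixels for sensitivity. You'll need a lower range for enkephalins.

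Before a full run, spot about 1 pmol of peptide standard on a spare section and on the glass beside it, then spray. A strong signal on glass but a weak one on tissue means suppression, while weakness on both points to the matrix or instrument settings. Also pipette 0.5 µL of matrix onto an unspiked dorsal horn. If peptides appear only under that droplet, your spray is too dry or too thin.

Substance P at m/z 1347.7 in the superficial dorsal horn makes a good built-in control. If it stays absent while the standard works on tissue, check an extract by LC-MS. If fragments dominate, or you need scarce, labile peptides such as nociceptin, try a heat stabiliser at 95 °C on freshly removed cords before freezing. Even prompt freezing only pauses peptidases, whereas heat inactivates them. Heating causes slight flattening and small voids, which are tolerable in brain at 150 µm but may matter in mouse cord, so check the morphology on one first.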